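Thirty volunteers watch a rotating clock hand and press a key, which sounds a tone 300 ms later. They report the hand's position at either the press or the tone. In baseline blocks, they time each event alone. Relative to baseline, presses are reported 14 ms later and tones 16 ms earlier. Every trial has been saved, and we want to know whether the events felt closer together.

Suppose perception never changes, but people report the wrong event on a fraction p of trials. With baseline errors bA and bO and delay d, press reports average (1 − p)bA + p(d + bO). Subtracting bA leaves p(d + bO − bA), roughly pd. Tones shift equally in reverse. Thus 5% mistakes produce about 15 ms each way, and these means cannot establish binding.

Distributions carry more information. Fit each person's untrimmed press reports with (1 − p)fA + p·fO, reversing roles for tones, where fA and fO are their baseline normal densities positioned relative to the press. Compare AIC with null and causal-inference models before concluding that perception changed.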